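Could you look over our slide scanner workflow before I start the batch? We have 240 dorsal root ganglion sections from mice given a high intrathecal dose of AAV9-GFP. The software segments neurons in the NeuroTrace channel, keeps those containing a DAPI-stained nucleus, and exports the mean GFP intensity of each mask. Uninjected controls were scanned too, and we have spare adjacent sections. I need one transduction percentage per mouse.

Add a search outside the masks. Intensely green neurons can lose NeuroTrace staining, so your software may drop them and underestimate transduction. On blinded, unsaturated scans, find unmasked, nucleated GFP cells of neuronal size and shape. Using one control-derived threshold, report 100 × (P + A)/(N + A) beside 100 × P/N, where N counts masks, P positive masks and A added positives. This correction is unvalidated and may be small.

Also score adjacent hematoxylin and eosin sections blind for satellite cell nodules replacing neurons. If lesions appear, your percentage describes survivors only.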